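Calcium precipitation is meant to tell you how much alginate, a gelling polysaccharide, you have extracted from seaweed. You add calcium chloride, dry the pellet and weigh it. But other substances come down too, and after a mild extraction alginate may be only a small part of that weight.

Now consider microbes that consume benzene while turning nitrate into nitrite. Nitrite seems a convenient tally of benzene eaten. In heavily diluted cultures, however, it can accumulate before any benzene disappears, probably because other community members are feeding on vitamins.

Both measurements are named after one contributor, and both can be substantial when it contributes next to nothing. Take that thought into cell biology.

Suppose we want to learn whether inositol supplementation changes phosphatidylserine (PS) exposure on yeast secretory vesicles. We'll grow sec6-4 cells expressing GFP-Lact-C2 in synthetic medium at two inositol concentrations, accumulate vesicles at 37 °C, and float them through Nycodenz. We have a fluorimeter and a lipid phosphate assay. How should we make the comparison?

Again we have a total standing for one component, and anything else in it will be credited to that component. Fluorescence is our pellet weight or nitrite, and exposed PS our alginate or consumed benzene. We could overestimate PS, overlook a large loss, or mistake a change in the remainder for a change in lipid.

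No analogy gives you the remainder's size. As it happens, vesicles without PS can be roughly two-thirds as bright as normal in synthetic medium, and far dimmer in rich medium. The estimate is tentative, the reason is unknown, and inositol's influence would need testing.

Alginate's sugars and benzene can be assayed directly, but extracting PS would lose track of which side it faced. So measure the remainder instead. Grow PS-free sec6-4 cho1Δ with the same probe at each inositol concentration, adding 1 mM ethanolamine throughout. Subtract its fluorescence per phospholipid from that of sec6-4 in the matching medium, and compare those differences across independent preparations.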